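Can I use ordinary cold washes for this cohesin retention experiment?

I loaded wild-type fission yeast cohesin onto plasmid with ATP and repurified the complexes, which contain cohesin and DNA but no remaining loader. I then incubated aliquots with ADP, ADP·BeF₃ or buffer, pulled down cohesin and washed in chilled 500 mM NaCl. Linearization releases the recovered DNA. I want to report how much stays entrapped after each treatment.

**Best answer:** Circular DNA can survive cold salt either inside loaded cohesin or in a channel between Smc3 and the loader, and cutting frees it from both. That second state builds up when loader is present and hydrolysis is blocked, and it calls for an hour in high salt at 32°C.

Your complexes were loaded with ATP, and the loader was gone before the analog arrived, so that channel cannot form. Keep your cold washes. Divide retained DNA by the amount bound before treatment, check for equal cohesin recovery, and compare each nucleotide with buffer alone.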